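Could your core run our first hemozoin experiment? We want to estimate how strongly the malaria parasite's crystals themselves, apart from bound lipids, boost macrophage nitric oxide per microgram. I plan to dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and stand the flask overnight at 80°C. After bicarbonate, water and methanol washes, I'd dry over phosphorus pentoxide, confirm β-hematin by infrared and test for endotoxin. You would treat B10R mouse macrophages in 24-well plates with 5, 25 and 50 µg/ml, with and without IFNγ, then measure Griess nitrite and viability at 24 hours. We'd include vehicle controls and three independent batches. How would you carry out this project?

Synthetic β-hematin is a sensible way to separate the crystal from parasite lipids and DNA, since it shares hemozoin's heme dimer structure. Endotoxin could mimic synergy with IFNγ, but testing is already planned. Bicarbonate washes remove much of the free heme, and viability measurements cover toxicity. Pigment can disturb Griess absorbance, although routine clearing of supernatants should handle that.

The larger issue is what a microgram represents. For a soluble compound, chemical identity and mass define the dose. For a crystal, macrophages respond to exposed surface and to objects they can engulf, so size, shape and aggregation also matter. Parasite hemozoin consists of fairly uniform, faceted crystals roughly half a micrometre to a micrometre long. Pouring acid into alkaline hemin causes abrupt precipitation, which favours small, clumped crystallites mixed with poorly ordered material. Overnight heating improves conversion but does not ensure parasite-like dimensions, and washing may miss amorphous heme trapped inside clumps.

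Infrared bands would confirm the iron-carboxylate linkage without establishing those dimensions. Crystals five times smaller in each direction have roughly five times the surface per microgram, while clumping changes settling and uptake. The measured potency could therefore be too high or too low, and three batches made the same way could agree while sharing that bias. This matters because the aim is to estimate the strength of the parasite crystal's effect.

The project should proceed with two changes. First, grow the crystals slowly by the anhydrous route, using hemin with 2,6-lutidine in dry methanol and dimethyl sulfoxide, allowing weeks to months. Second, qualify each batch by electron microscopy and powder diffraction, accepting only well-crystallized material of parasite-like size and shape. The macrophage protocol can stay as planned. It is fairly likely that rapid precipitation would give unrepresentative particles, although the size and direction of the resulting error in nitric oxide are uncertain.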